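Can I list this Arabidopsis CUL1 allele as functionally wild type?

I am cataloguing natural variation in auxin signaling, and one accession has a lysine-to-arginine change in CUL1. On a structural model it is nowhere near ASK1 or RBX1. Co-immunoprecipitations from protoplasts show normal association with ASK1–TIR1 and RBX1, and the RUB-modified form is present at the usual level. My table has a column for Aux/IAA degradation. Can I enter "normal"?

Enter "untested" for now, because none of those assays measured an Aux/IAA protein. A cullin can influence how well its substrate receptor binds cargo, so an innocent-looking replacement may yield a complete, modified ligase that degrades little or nothing. Support for this comes from qualitative work on one human CUL3 variant, and you would need to check whether it carries over to plants.

Transfect protoplasts with TIR1 and a tagged Aux/IAA, adding reference CUL1, your allele or empty plasmid. Keep auxin and expression comparable. Check that reference CUL1 lowers the substrate and whether yours does too. In parallel samples, add MG132 briefly so that all start with similar substrate amounts, as accumulation can otherwise disguise weak binding. Capture TIR1 and calculate the Aux/IAA signal divided by the TIR1 signal.

Then ask whether the accession has any activity to lose. Inducibly silence CUL1 and, separately, the redundant TIR1/AFB receptors, alongside several reference accessions. Substrate should climb wherever the ligase works. A flat response despite good silencing suggests prior inactivity.

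Write "normal" once substrate lowering, binding and the silencing response all match the references.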